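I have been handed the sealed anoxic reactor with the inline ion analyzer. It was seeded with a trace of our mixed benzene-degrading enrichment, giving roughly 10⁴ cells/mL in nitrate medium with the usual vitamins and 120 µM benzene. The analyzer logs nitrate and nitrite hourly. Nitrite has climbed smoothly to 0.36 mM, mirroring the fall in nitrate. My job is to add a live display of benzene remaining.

Dividing by 10 to 15 would display a loss of 24–36 µM, but my best estimate is that nearly all the benzene is still there. After such a small inoculum, other community members can reduce nitrate well before the degraders start, apparently by using the vitamins. Hourly readings cannot tell me whose nitrite this is.

I will label the display "nitrate-reducing activity" and take benzene values only from gas chromatography. Replicate side bottles, including uninoculated, benzene-free and vitamin-free ones, will check for physical losses and test the vitamin explanation, which rests only on timing.

The analyzer is still useful for deciding when to sample. I will have it plot nitrite against nitrate consumed and flag any drop below the one-for-one slope, because benzene loss tends to begin as nitrite accumulation slows. I must confirm that bend by chromatography in this reactor.

Even afterward, I will not display background-subtracted nitrite as benzene. So little nitrite may accumulate per benzene that the theoretical ratio would understate consumption severalfold.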